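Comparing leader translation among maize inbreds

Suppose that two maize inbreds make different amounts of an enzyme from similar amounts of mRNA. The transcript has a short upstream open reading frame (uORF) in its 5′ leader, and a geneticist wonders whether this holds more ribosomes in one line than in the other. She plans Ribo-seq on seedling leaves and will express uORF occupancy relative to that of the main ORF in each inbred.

The customary preparation keeps RNA of 27–36 nt, and so loses a whole class of footprints. Maize cytosolic ribosomes also protect about 21–25 nt, even in lysates containing cycloheximide. These short footprints can be enriched over roughly the first 25 codons, a stretch that may span an entire uORF but little of a main ORF. Losing them probably depresses the ratio, although this bias has not been demonstrated and could be modest. Results also vary among laboratories. Short footprints are generally a minority, yet they can rival the long ones, so the effect needs measuring locally.

The essential step is to excise about 20–38 nt from the monosome RNA, since no analysis can restore fragments left in the gel. This recovers both classes, though whether it yields more accurate occupancy estimates remains open.

After sequencing, define the classes by plotting both read ends around stop codons. At the two peak lengths, reads should be periodic and share their 5′ ends, with 3′ ends about 7–12 nt apart. Normalize each class separately, for plotting only, and look for relative enrichment of short reads near starts and stops. A small short-read peak does not indicate a failed library.

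Next, count the reads. A short leader read contributes only if it falls inside the uORF and is in frame. Use the same frame filter for both classes and both ORFs, and include the start and stop codons.

Finally, take two or three wide-cut replicates per inbred, reusing suitable libraries where they exist. Divide raw uORF counts by raw main-ORF counts, first with all footprint sizes and then with 27–36 nt reads alone.

If the two calculations barely differ, the geneticist should report each ratio with its size window. If they diverge consistently enough to change her comparison of the inbreds, she should retain the wide cut and present short, long and combined values.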